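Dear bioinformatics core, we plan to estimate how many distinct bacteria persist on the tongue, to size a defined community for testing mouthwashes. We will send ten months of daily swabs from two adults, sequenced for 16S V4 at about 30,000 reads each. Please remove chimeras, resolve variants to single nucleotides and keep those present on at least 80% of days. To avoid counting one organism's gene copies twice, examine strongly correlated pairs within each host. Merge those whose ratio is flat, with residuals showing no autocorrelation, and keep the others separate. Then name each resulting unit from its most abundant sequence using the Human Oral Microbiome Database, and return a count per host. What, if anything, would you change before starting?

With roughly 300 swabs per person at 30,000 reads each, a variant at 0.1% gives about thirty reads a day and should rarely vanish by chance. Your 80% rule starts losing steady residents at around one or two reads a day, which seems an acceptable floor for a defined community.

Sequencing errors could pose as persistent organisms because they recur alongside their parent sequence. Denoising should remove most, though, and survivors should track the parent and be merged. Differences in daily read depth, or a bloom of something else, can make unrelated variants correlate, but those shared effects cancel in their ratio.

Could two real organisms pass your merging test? They could, if they live in the same small patches and a swab collects them in nearly fixed proportions. Any drift smaller than the noise would go unseen. The sequences themselves would often expose the mistake, since copies in one genome usually differ by about one percent or less, but your plan discards the lesser sequence before naming anything.

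Would a similarity limit on merges be enough? It would do nothing for pairs wrongly kept apart. Coexisting strains can hold the same two variants in different copy ratios, so shifts among them could give autocorrelation to sequences that really share cells. The time series cannot tell us how common either situation is.

I would let strong correlation select the candidates, then classify both variants and look for each in whole genomes of the relevant oral taxa. Count a tightly correlated pair once when one genome contains both, whatever its residuals do. Count it twice when the two belong to clearly different taxa, however steady the ratio.

Draft assemblies often collapse rRNA copies, so flag close pairs lacking a shared genome as undecided and give totals with and without them merged. I am fairly confident this will give you a defensible community size for these two people.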